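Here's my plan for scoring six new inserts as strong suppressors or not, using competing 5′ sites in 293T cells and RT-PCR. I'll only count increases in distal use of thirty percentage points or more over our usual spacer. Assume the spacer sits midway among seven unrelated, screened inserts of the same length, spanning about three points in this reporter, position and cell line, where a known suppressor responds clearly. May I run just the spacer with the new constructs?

Yes. A lone control can mislead when its standing among other supposedly neutral inserts is unknown, since they can disagree enough to change a call. On your description, the spacer is central under the very conditions you'll use, and the spread is about a tenth of the effect you care about. Choosing another of those inserts would barely move your baseline. Transfect the spacer and six candidates together in triplicate, calculate distal / (distal + proximal), and apply your t test and thirty-point cutoff. Go ahead with the spacer as your only baseline.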